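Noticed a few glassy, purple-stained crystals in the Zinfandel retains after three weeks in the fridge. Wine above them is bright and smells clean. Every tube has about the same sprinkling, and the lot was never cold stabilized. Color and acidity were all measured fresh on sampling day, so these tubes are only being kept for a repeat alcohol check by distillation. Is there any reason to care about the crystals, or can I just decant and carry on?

You can decant and carry on. The crystals are almost certainly potassium bitartrate, stained by pigment, which is just what a wine that was never cold stabilized drops in the fridge. Their loss lowers titratable acidity and can shift pH and color a little, but you already have those numbers. Tartrate stays behind in the distillation flask anyway, so it won't meaningfully affect the alcohol result.

For the repeat check:

1. Let the tubes reach 20 °C with the caps on, since evaporation and measuring the volume cold matter more than the crystals do.
2. Invert each once or twice to mix in any condensation, let the crystals settle, and pour off the clear wine. There is no need to filter, and a stray crystal does no harm.
3. Distill as you did originally, with a well-cooled receiver, and make the distillate up to volume at the same temperature as the sample.

If a result comes out more than about 0.2% alcohol below the original, look for a loose cap or a leaking still joint.

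It is worth telling the winemaker that the lot throws tartrate when chilled, since it may do the same in bottle.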